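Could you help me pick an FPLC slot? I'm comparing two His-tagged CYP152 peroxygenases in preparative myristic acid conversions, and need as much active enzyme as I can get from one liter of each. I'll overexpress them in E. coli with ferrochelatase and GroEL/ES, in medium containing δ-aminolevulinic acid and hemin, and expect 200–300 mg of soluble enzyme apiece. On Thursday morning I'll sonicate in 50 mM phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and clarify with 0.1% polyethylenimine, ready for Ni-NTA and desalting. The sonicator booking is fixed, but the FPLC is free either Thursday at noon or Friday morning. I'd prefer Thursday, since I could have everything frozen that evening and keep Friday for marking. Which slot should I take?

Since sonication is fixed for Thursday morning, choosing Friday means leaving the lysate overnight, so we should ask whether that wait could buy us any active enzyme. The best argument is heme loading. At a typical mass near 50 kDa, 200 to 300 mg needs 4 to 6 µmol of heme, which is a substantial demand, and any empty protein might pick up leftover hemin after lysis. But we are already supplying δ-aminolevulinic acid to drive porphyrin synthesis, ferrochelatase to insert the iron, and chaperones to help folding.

Would we notice if those measures fell short? The expected 200 to 300 mg counts soluble protein, and a His tag binds nickel whether or not heme is present. A half-filled preparation would still look red and run well on a gel. We could freeze an apparently excellent yield on Thursday without knowing how much of it was catalyst.

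The recipe itself gives no warning that this will happen. It took experiments, so far limited in scope, to show that strongly expressed CYP152s can be only about half loaded even in such a culture, and that much of the empty protein will accept hemin added to the lysate. An overnight treatment gives roughly 1.5 times the holoenzyme after losses, although we can't promise that figure for every member of the family.

Since active yield is the priority, let's take Friday. After clarifying on Thursday, we'll add 0.02 mg hemin per mg of total lysate protein and leave it mixing gently at 4°C for about 16 hours, then centrifuge, run the nickel column and desalt. We'll measure heme per protein and myristic acid turnover for both products, so that unequal loading isn't mistaken for a difference between the enzymes. Your marking can move to Thursday afternoon.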